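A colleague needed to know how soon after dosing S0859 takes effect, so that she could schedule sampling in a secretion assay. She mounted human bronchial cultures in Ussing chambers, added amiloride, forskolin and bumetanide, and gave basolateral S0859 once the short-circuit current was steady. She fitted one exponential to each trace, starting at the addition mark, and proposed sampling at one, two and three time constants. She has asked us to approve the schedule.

The schedule should wait for a refit. In these cultures, S0859 briefly raises current before lowering it. The rise survives CFTR block and is inhibited by CaCCinh-A01, which points to calcium-activated chloride channels, although the evidence is only pharmacological. Because the fall after bumetanide is modest, even a small rise can create a false delay and distort the time constant behind every sampling time.

She should give matched inserts amiloride, CFTRinh-172, forskolin, bumetanide and then S0859, and time the rise. She can then fit her existing traces from after that interval with I(t) = I∞ + A·exp(−t/τ), where I∞ is the plateau and A is the amplitude. A later start should leave τ unchanged.

Subtracting the baseline-corrected control is an approximate alternative, but only if it returns to baseline. In some preparations S0859 lowers current without CFTR, and subtraction would erase real inhibition. New recordings could include apical CaCCinh-A01, provided it removes the rise and spares the forskolin response.

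If an unsuppressed rise covers most of the decline, she should drop τ and sample at the plateau.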